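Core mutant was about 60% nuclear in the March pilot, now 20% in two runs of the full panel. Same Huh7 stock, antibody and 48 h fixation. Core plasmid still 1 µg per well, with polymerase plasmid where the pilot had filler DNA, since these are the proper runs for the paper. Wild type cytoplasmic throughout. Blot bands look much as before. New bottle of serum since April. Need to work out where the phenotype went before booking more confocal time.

My best bet is the polymerase plasmid, since the pilot had only filler. Polymerase tends to hold core in the cytoplasm, possibly in packaging complexes, and that needn't change the blot.

I'll transfect 1 µg of mutant core with filler alone, then with 60 ng, 125 ng and the current dose of polymerase plasmid, keeping total DNA constant and including wild type. I can score these blind at 48 h on a widefield microscope before booking the confocal.

If filler restores about 60%, polymerase was masking the phenotype. I'll rerun the whole panel at one low dose, under 200 ng per µg of core plasmid. That limit is only a rough guide, so I'll go by the titration, and the paper should show results with and without polymerase. If it stays near 20%, serum is next, so I'll compare the old lot, if any remains, or another lot. After that, I'll check seeding density and rescore the March images blind.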